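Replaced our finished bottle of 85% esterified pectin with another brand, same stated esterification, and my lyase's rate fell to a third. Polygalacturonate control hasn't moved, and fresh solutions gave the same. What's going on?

Most likely the two pectins really are different substrates. The 85% is an approximate average and says nothing about chain length or how the remaining free acid groups are arranged. Since your enzyme works on polygalacturonate, it probably cuts mainly in unesterified stretches, and a pectin with those in blocks offers far more sites than one with them scattered. Your steady control and fresh solutions largely clear the enzyme and stock preparation.

These are the causes I'd consider, in order:

1. The ester pattern or true esterification differs. Even 82% against 88% means a third fewer free groups, and a much bigger drop in consecutive runs of them. Ask both suppliers for lot certificates, the fruit source and whether the pectin was chemically methylated. The fix is to obtain the old product, ideally the same lot, or establish a new baseline.
2. Chain length differs. Highly esterified products can be badly fragmented, and some lyases run faster on shorter pectins, so the old rate may have been flattering. Compare both by size-exclusion chromatography, or roughly by viscosity at equal concentration. Not every lyase is sensitive to size, so check yours on pectins of similar measured esterification but different length.
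3. There is less pectin per gram. Some brands are standardized with sugar, and moisture varies. Measure uronic acid and match concentrations on that, or wash the powder with 70% ethanol and dry it.
4. Available calcium differs. The old powder may have supplied some, or the new one may contain citrate or other buffering salts. Check the final reaction pH, titrate calcium from 0.1 to 2 mM, and dialyze the stock if needed.

Do the pH and calcium checks first, as they take minutes. Then de-esterify some new pectin at pH 12 on ice for an hour or two, neutralize it, and assay it beside similarly treated polygalacturonate. A rate close to the control points to the esters, though it doesn't exclude a size difference between brands. A large shortfall at subsaturating substrate suggests low pectin content, longer chains or an additive.

If the old product is unavailable, buy enough of one lot to finish the project and rerun your key comparisons, reporting supplier and lot. Avoid applying a threefold correction across enzymes or variants, since each may respond differently. Keep the old bottle if you still have it, as even the residue may be enough for a direct comparison.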